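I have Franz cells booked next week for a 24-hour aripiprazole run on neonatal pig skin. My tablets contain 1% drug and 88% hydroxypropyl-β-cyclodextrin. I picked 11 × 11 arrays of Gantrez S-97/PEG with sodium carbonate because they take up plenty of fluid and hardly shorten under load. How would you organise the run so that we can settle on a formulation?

Make whole-needle removal your first endpoint. Tablets this rich in cyclodextrin can cause your gel to lose tips in the skin by 24 hours. Resistance to dry loading will not reveal that, and extra swelling need not improve delivery.

Add PVA/PVP arrays as your leading candidate. Cast them from water containing 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight, dry them, and heat at 130 °C for three hours.

Give each gel two arms lasting the whole run, one with your tablet and one with glucose substituted for cyclodextrin. This check matters because the incompatibility is only thinly documented. Afterwards, put every array and its unwiped skin under a microscope, and see whether plugs in the pores correspond to blunt stumps. For each cell, calculate percentage loss as 100 × needles missing tips / 121.

Damage in the cyclodextrin arm alone argues for dropping that gel. Damage in both arms points towards curing, swelling or handling. Let aripiprazole permeation decide only between combinations that emerge undamaged.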